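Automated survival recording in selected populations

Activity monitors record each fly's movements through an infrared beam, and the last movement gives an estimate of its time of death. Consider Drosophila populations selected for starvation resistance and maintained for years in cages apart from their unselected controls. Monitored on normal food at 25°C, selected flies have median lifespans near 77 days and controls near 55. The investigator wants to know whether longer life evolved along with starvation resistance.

The usual approach is to replicate the recordings and attribute any consistent difference to selection. However, separate cages also have separate infection histories, which every replicate inherits. Nora virus is common in laboratory flies, spreads through feces, and often causes no visible illness. If it removes a fraction f of control lifespan, unaffected flies appear to gain f/(1−f). False gains of roughly 30–60% are plausible. Infection in both groups need not cancel, since its cost appears to depend on genotype.

Begin with absolute survival. Healthy wild types can reach medians of 70–90 days, although sex, diet, background and housing matter. A control at 45–60 days deserves investigation. Bloating before death is another warning, though a nonspecific one. Then allow at least two generations to prepare the flies.

1. Screen every population for Nora virus by RT-qPCR, ideally adding Drosophila A, C and sigma viruses. Include a positive control and a host reference gene. Sample adults aged three weeks or more, when titres tend to be higher.
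2. If any population is positive, treat them all. Immerse embryos in 3% bleach for three minutes and give two one-minute rinses in distilled water. Agents inside the egg, such as sigma virus, will remain.
3. Restore bacteria through fresh food or cultured commensals. Feces or used food from untested flies can reinfect every cage.
4. Retest descendants before loading the monitors. Handle clean populations separately, and test aged flies from each cohort.
5. Record at least three independent cohorts alongside a second wild-type strain. Analyze their medians by ANOVA with multiple-comparison correction, since flies reared together are not independent.

If the controls catch up, the original gap does not demonstrate evolved longevity. A persistent gap justifies genetic follow-up. The evidence for large Nora effects is limited and correlational, and bleach removes other microbes too, so recovery implicates a removable agent without identifying it.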